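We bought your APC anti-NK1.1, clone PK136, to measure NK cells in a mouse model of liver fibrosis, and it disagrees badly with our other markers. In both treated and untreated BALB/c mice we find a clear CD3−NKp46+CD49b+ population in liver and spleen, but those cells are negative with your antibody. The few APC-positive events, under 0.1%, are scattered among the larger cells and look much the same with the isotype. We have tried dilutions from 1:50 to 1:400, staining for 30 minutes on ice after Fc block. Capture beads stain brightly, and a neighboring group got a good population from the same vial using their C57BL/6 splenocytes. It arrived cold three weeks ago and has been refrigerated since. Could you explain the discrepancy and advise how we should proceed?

The discrepancy comes from the mouse strain. BALB/c NK cells do not carry the epitope recognized by PK136, so they are expected to be NK1.1 negative. The clone detects NKR-P1C (encoded by Klrb1c) in strains such as C57BL/6, but does not bind the BALB/c form. Your bright capture beads and your neighbors' C57BL/6 result show that the vial is working, and the rare APC events resembling the isotype are background. Further titration, a replacement vial or another PK136 conjugate will not help.

For this study, identify NK cells as live, single CD45+CD3−NKp46+CD49b+ lymphocytes. This is a standard definition in BALB/c, so your existing data should be usable if you reanalyze them without an NK1.1 gate.

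For liver, I would use the freed APC channel for CD49a, because NKp46 also marks resident ILC1s. Conventional NK cells are CD49b+CD49a−, whereas ILC1s are CD49a+CD49b−. Inflammation and TGF-beta in fibrotic tissue can blur this split, so if you see many double positives, add CD200R1, which favors ILC1s, or intracellular Eomes, which marks conventional NK cells and requires a transcription factor staining buffer. Set these gates using fluorescence-minus-one controls on fibrotic liver, which can be more autofluorescent than healthy tissue.

If you digest the liver with enzymes, compare digested and untreated splenocytes once to check that NKp46 and CD49b staining survives. It is also worth adding counting beads and reporting cells per gram of liver, since an influx of myeloid cells can lower the NK percentage without changing NK numbers.

If you also intended to measure NKT cells with NK1.1, use a CD1d tetramer loaded with PBS-57 or alpha-galactosylceramide, together with TCR beta, to identify invariant NKT cells in BALB/c. Your PK136 vial remains suitable for C57BL/6 work and should be kept refrigerated and protected from light.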